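Two-colour reporter assays are meant to count the viral genomes that begin replicating in a plant cell: more founders give more cells showing both colours. A simple calculation takes the colours to be equally represented. When one is rarer, doubles become scarce, and the calculation wrongly reports fewer founders.

Spectral fitting in tumour surgery is meant to isolate a fluorescent marker. It may require the background to decline with wavelength, although stray lamp light can make it climb. The marker estimate becomes less certain and, when weak, is probably too low. Both methods decide something beforehand, and another quantity bears the cost.

**Exercise.**

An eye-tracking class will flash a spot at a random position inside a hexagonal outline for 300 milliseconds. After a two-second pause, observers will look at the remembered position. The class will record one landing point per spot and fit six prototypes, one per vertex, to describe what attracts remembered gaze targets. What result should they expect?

**Solution.** Six is a premise here, just like the equal colours and the declining background. The adjustable strengths and positions take the place of the founder and marker estimates, soaking up whatever the premise excludes. The class will therefore obtain six attractors regardless, and any pull towards the sides will be assigned to vertices or to noise.

For manually reproduced dots, prototype fits can undercount, and one per vertex is no safeguard: attraction is graded along edges too. Whether gaze behaves likewise must be tested. Use each landing point as another observer's target, running about 500 chains for about 20 steps or until stable. Smooth the endpoints at about 0.025 of image size, and check that neighbouring errors align. Extra regions, if real, should survive splitting the chains and altering the smoothing. Because brief exposures simplify the manual maps, repeat at one second, and label each count with its exposure and kernel width.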